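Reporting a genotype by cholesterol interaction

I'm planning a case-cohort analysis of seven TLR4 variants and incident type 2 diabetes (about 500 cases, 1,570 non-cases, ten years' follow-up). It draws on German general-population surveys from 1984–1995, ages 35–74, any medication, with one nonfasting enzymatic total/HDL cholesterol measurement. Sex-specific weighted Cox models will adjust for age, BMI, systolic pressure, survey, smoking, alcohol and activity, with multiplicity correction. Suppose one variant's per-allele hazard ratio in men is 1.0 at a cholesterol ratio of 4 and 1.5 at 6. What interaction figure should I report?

I start by imagining a lipoprotein particle in a participant's blood, and ask whether it represents his usual state when sampled. He may have eaten an hour earlier. Chylomicrons arrive, triglyceride rises and lipids begin exchanging between particles, but total and HDL cholesterol usually move by only a few percent. In the tube, esterification and transfer continue slowly while the sample waits. The enzymatic assay counts both free and esterified cholesterol, so ordinary handling changes little. I would expect shifts of roughly a few tenths in the ratio, small beside the contrast between 4 and 6.

Next I picture his monocytes, whose TLR4 might be responding under the influence of medication. A statin could lower the ratio while also altering inflammation and diabetes risk. To distort the interaction much, though, treatment would need to be common or strongly related to genotype. In German general-population surveys from 1984–1995, statins were initially unavailable and then uncommon, and baseline lipid treatment probably involved only a few percent. Excluding treated participants is a reasonable sensitivity analysis, but I would expect little movement.

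Over the following decade, those cells experience changes in diet, weight and treatment that one sample cannot capture. The ratio tracks reasonably well within people, and such drift would more likely weaken an interaction than create it. It also leaves a claim about the baseline ratio intact.

With the ratio entered linearly, the interaction coefficient is ln(1.5/1.0) divided by two, or 0.203. I would report an interaction hazard ratio of about 1.22 per allele per unit of baseline total/HDL cholesterol ratio in men, equivalent to 1.5 per two units. I would give its confidence interval using a variance appropriate to the case-cohort design, its corrected P value, and the per-allele hazard ratios of 1.0 at 4 and 1.5 at 6.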